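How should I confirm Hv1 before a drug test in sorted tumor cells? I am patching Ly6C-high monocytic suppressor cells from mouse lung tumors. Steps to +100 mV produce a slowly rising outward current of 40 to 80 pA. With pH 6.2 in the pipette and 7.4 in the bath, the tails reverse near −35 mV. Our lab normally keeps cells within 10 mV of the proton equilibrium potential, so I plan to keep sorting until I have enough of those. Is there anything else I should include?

Drop that cutoff, because it will probably reject real Hv1 recordings. Even slight residual leak pulls such tiny tails toward reversal at zero. Long steps may also shorten your recordings, although that is only an impression, so track your seals.

Keep your pH values, with strong buffering and impermeant ions. Hold at −80 mV and run a two-second ramp from −60 to +150 mV every 10 to 15 seconds. For each trace separately, fit a line between −60 and −30 mV, check that this region is straight and below threshold, and subtract the extrapolated line. Average two or three stable values near +145 mV.

Your evidence for identity is then reversible suppression at bath pH 6.4, 6.2 and 5.7, with threshold climbing from around −15 mV by roughly 40 mV per unit. Also require steady leak and baseline, and signal well above subtraction error.

Test your drug at 7.4, reporting the plateau fraction remaining against time-matched vehicle. Finish with 200 µM ClGBI, expecting roughly 75% inhibition. Remember that ramps cannot separate block from slower gating.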